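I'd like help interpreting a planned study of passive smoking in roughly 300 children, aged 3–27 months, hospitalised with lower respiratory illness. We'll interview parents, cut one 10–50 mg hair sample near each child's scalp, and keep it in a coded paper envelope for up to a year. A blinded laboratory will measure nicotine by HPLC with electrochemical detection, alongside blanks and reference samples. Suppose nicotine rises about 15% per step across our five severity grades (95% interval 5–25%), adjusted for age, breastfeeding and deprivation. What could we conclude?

Your exposure measure suits the question, because hair integrates nicotine over weeks to months and is little affected by a few days of illness or admission. I would consider whether storage could distort it, since nicotine can be lost from hair or picked up through paper. To produce your trend, though, that would have to track severity. Nicotine within hair is fairly stable, and with envelopes kept together somewhere smoke-free, any changes should mostly add noise.

Residual confounding deserves more weight. You have adjusted for three major candidates, but mothers who smoke after birth often smoked during pregnancy, which affects airway development. Your gradient amounts to about 75% more nicotine in the highest grade than the lowest, with an interval of roughly 22–144%. Small leftover differences in age or deprivation are unlikely to explain the central estimate, but prenatal smoking could plausibly contribute a meaningful share. Ask about it in the interview, although the two exposures may be hard to separate.

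Studying only admitted children also allows some selection. If doctors admit mildly ill children from smoking households more readily, that would flatten your gradient. Creating it would require something like the opposite pattern, which seems less likely.

You could conclude that, among young children hospitalised with lower respiratory illness, greater tobacco smoke exposure as measured by hair nicotine is associated with more severe illness, after adjustment for age, breastfeeding and deprivation. Report it as about 15% higher nicotine per grade (95% interval 5–25%), which is different from a 15% increase in the risk of severe disease. The finding would be consistent with passive smoking worsening illness, but would not by itself prove causation, isolate postnatal exposure, or show whether smoke increases the chance of becoming ill or being admitted.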